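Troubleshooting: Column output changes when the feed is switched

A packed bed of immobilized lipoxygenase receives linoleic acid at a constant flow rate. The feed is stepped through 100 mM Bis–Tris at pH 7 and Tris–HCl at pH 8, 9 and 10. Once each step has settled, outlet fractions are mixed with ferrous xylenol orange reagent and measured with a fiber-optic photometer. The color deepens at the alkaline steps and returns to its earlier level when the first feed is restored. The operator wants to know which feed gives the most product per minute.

**Possible cause:** Switching feeds changes the detection chemistry as well as the enzyme's environment. The reagent's acid surplus does not prevent this. At a fixed hydroperoxide concentration, moving from pH 8 to pH 10 in Tris can give about twice the color. A single photometer calibration would report that as extra output, and the error would recur faithfully on every cycle.

**Remedy:** Give each feed its own calibration.

1. Take substrate-free buffer from each of the four feed batches and prepare a blank and hydroperoxide dilution series at the working buffer concentration. This is the essential step. Exclude phosphate feeds, which bind iron.
2. Collect a no-enzyme control for each feed by passing it through bare support.
3. Use freshly made 9:1 methanol/water containing 440 mM perchloric acid, 2.0 mM ferrous sulfate and 0.29 mM xylenol orange. Dilute fractions above about 90 µM, and their controls, in their own buffer. Below about 20 µM, reagent with 110 mM acid offers severalfold greater sensitivity, although the buffer dependence persists.
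4. Treat all solutions alike, mixing 30 µL with 150 µL of reagent. Allow 15 minutes at room temperature, then measure at 570 nm with a fixed path length.
5. Obtain four slopes from the linear parts of the curves. Calculate outlet concentration as (fraction absorbance − control absorbance) / that feed's slope, allowing for any dilution.
6. Use linoleic hydroperoxide standards if available. Cumene hydroperoxide gives a modest underestimate, which you can correct by running both together and multiplying by (cumene slope / product slope).
7. Multiply concentration in µM by flow in L/min to obtain µmol/min, and compare the feeds.

**Verification:** Information on these buffer effects is scarce and restricted to cumene hydroperoxide, so add a known amount of real product to each buffer and confirm its recovery. Fractions in ultraviolet-transparent buffers can also be measured at 234 nm using ε = 25,000 M⁻¹ cm⁻¹. Treat that comparison as a test, since agreement has been established only at pH 6.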